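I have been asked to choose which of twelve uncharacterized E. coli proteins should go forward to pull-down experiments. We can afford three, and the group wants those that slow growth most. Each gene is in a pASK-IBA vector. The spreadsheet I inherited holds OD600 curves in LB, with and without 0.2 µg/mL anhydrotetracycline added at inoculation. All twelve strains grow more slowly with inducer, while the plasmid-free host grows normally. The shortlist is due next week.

Before ranking anything, I need to repeat the curves with induction at OD600 0.5, including the empty vector. Anhydrotetracycline present from inoculation can slow cells carrying the backbone alone, even when plasmid-free cells are fine. Some of these twelve may therefore be harmless. Simply subtracting an early-induced empty vector could also discard good candidates, because its own inhibition can mask theirs.

I will start three independent cultures per strain at 0.05, split each at 0.5, and add 0.2 µg/mL inducer or solvent. For each half, I will calculate D = log2(OD at two hours / OD at induction), diluting dense samples before reading. Then ΔD is induced D minus uninduced D. The shortlist will come from the constructs whose ΔD falls furthest below the vector's.

First, though, the vector's two curves must overlap, since evidence for this timing is limited. If they separate, I will reduce the dose or induce later and confirm expression. I will also look for filaments, which distort OD, and note that mild effects could escape this short window.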